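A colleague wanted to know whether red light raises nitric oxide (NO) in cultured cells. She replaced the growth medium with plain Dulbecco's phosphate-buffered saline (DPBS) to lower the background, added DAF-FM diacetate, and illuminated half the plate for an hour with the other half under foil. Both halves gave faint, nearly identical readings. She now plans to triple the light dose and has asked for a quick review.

Retest with pyruvate before changing the dose. Removing the medium also removed the cells' fuel, which can decide whether a light response appears and which way it goes. As starting expectations, red light raises the signal by about 15% with pyruvate, does nothing detectable without substrate, and lowers it by about a fifth with succinate. Her faint shams fit a lack of fuel.

She should expose cells at 37°C in DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate, keeping her original light settings. Plain DPBS and any other fuel she wants to use belong on the same plate, each with its own foil-covered shams. Glucose cannot be assumed to replace pyruvate.

She should then read immediately and over several hours, reporting raw fluorescence alongside 100 × (exposed − sham)/sham for each buffer and time. An NO scavenger and illuminated cell-free dye will check specificity.

The evidence covers only one retinal pigment epithelial line, one wavelength and one probe, so this plate must settle what her cells do.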